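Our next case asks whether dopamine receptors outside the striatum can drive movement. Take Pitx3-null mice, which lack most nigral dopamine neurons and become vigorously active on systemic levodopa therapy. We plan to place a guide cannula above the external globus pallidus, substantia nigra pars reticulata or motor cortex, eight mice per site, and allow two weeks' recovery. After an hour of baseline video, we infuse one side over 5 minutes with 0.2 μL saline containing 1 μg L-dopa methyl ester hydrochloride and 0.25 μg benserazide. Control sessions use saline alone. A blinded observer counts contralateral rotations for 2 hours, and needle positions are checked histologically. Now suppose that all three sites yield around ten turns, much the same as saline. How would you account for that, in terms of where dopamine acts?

We notice first that L-dopa must be decarboxylated to dopamine before it can act, and that we have mixed it with an inhibitor of that step. Given systemically, benserazide largely stays outside the brain, but our cannula bypasses that barrier. A dose of 0.25 μg in 0.2 μL is roughly 4 mM, enough to inhibit the enzyme even after considerable dilution. Conversion capacity also varies by site. Serotonin terminals supply decarboxylase to the pallidum and nigra, while motor cortex has relatively little. Both factors could leave us with too little dopamine, and neither saline controls nor histology would reveal that.

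We therefore cannot conclude that dopamine drives movement only through the striatum. Unresponsive sites and sites that never received enough dopamine would both give about ten turns. To separate them, we should infuse dopamine itself or a direct agonist, with the dorsal striatum as a positive control. If striatal infusion then causes strong rotation while the other three sites remain at saline levels, we can argue that stimulating their receptors alone is insufficient to drive turning.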